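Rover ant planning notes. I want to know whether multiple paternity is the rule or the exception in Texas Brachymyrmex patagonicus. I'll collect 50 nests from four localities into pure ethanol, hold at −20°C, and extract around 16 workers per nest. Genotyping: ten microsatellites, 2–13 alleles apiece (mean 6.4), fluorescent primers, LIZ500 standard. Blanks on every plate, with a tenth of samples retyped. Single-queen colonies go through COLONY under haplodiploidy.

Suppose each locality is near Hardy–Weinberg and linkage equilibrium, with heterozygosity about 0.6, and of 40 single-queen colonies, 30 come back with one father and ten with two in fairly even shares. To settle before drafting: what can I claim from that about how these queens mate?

Let's start with how we could miss a father. With heterozygosity around 0.6, two unrelated haploid males match at a locus about 40% of the time, so they match at all ten roughly once in 10,000 pairs. Even brothers match only about 3% of the time. Our markers are therefore hiding very few.

Could we simply fail to sample his daughters? With 16 workers, we almost never miss an equal contributor, although we miss one siring a tenth of the workers about 19% of the time. To erase the single-father majority, we would need hidden fathers in ten of our 30 single-father colonies. That much skewed paternity should also produce several visibly lopsided families, yet our double paternities are fairly even. Those even shares also make stray genotyping errors a poor explanation for the second fathers.

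So we can claim that single paternity is the rule in single-queen colonies at these localities, with double paternity in a substantial minority: 25%, with a 95% interval of roughly 13–41%. Queens are facultatively polyandrous, averaging 1.25 detected fathers. We should describe these as males that sired workers, since matings that leave no offspring go uncounted.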